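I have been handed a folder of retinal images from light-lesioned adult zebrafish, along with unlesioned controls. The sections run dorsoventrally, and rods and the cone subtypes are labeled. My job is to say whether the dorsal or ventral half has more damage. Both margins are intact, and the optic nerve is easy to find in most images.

First I need to decide what a half is. The nerve is convenient, but it lies ventral of center. The band of rod damage could sit above it and still be mostly ventral, so splitting there could reverse my answer. Dividing by each side's length would leave that damage on the wrong side.

I will trace the full arc, L, from the ventral margin and split it at L/2. Each subtype needs its own ventral border, a, and dorsal border, b, because their lesions need not coincide. Rod loss is graded, so I will require at least a 50% drop in rhodopsin signal against matching control positions.

My ventral extent is then max(0, min(b, L/2) − a), and my dorsal extent is max(0, b − max(a, L/2)). I will express both as percentages of L/2 and compare them within each fish.

A narrow band makes ratios fragile, so I should recalculate after shifting the midpoint by my tracing error. If anyone wants severity, I will also need cell counts at set distances from the midpoint.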